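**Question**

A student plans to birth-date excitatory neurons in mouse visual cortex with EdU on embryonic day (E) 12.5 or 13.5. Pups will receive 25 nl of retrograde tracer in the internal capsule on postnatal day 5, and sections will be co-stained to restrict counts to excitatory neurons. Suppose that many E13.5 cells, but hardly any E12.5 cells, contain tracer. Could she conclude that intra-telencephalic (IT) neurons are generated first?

**Model answer**

EdU also marks glia and interneurons, but the co-stain keeps these out of the counts.

The real weakness is that one limited treatment is expected to reach every eligible cell. When it falls short, untouched cells are indistinguishable from ineligible ones. In zebrafish embryos, a single heat shock meant to unlock DNA barcode editing leaves most barcodes unedited, probably because it supplies the unlocking enzyme too briefly. An unedited barcode therefore says little about that cell's history.

Here the small injection corresponds to the shock. Any subcortically projecting neurons that it misses become IT by default, and if they are the oldest, IT production will seem to start too soon.

In somatosensory cortex, such injections do favour E13.5 neurons and miss an E12.5 cohort that also lacks callosal label, which can reverse the apparent order. Visual cortex may behave likewise, but needs its own test, so her conclusion is not yet justified.

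She should identify IT neurons directly by saturating the corpus callosum with 0.5% fluorescent cholera toxin B on postnatal day 5, before transient axons withdraw. She must pilot coordinates for visual fibres, confirm that the tracer stays in the tract, and score the opposite hemisphere on day 10, adding an E14.5 group. Callosal label in the E12.5 cells would support her claim. If neither route labels them in well-filled brains, she should report them separately.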